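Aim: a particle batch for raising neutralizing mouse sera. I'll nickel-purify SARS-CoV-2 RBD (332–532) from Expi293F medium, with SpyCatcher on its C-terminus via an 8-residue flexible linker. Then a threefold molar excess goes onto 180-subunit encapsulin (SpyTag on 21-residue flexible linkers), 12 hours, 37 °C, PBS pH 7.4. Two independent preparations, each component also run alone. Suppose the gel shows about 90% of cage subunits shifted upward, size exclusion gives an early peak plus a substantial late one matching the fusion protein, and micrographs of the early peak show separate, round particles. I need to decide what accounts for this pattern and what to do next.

SpyTag and SpyCatcher form a covalent bond that survives SDS, so the shifted band indicates roughly 160 RBDs per cage. With three equivalents supplied and 0.9 consumed, about 70% of the fusion protein should remain free, which explains the substantial late peak. Separate, round particles in the early peak argue against appreciable aggregation or disassembly.

The remaining concern is whether tagging and crowding could misfold or mask the RBD. This coupling method relies on a stable, independently folding antigen with an accessible terminus, and RBD fits well. Residues 332–532 retain its disulfides, mammalian secretion provides glycosylation and folding quality control, and the C-terminus lies away from the receptor-binding motif. Flexible linkers on both partners provide further room. Losing the neutralizing surfaces would require widespread unfolding or occlusion, which is unlikely under these mild conditions and would tend to produce clumping or poor coupling.

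The pattern is best explained by intact, densely decorated cages plus the expected excess fusion protein. The next step is to pool the early peak, confirm by gel that free fusion protein is gone, and quantify the RBD content. After routine checks of endotoxin and ACE2 or conformational antibody binding, the batch can go forward to immunization.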